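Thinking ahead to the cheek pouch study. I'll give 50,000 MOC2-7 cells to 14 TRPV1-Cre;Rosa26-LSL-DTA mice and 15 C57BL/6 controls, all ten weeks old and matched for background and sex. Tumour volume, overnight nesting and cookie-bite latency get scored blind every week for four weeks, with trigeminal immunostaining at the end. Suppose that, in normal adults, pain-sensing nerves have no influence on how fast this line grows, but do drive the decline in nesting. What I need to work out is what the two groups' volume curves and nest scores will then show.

I start from what the cross removes. Cre switches on DTA in cells that express TRPV1 at any stage, so these mice grow up without a broad set of nociceptors. Under the supposition, that should leave growth alone and remove the input that spoils nesting. The question is whether lifelong ablation does enough else to change either prediction.

I wonder first about developmental compensation and losses outside the nerves, since TRPV1 is also expressed in some arteriolar smooth muscle. To separate the volume curves, such changes would have to alter tumour perfusion or immune control substantially for weeks. That is possible, but these mice generally develop into healthy adults, and I have no specific reason to expect a defect that large in the cheek. Compensation would likewise have to restore tumour pain through the surviving afferents. It might preserve some discomfort, but is unlikely to replace so much missing input.

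I also consider that the ablated lineage includes many temperature-sensing neurons, and that nesting is partly thermoregulatory. This would hide the benefit if the ablated mice built such poor nests that they had no room to decline. Nesting also serves shelter, so a baseline offset seems likelier than a floor. Scoring nests before inoculation, at the same room temperature, would reveal it.

I therefore expect the two volume curves to rise together and overlap within ordinary scatter over the four weeks. Nest scores should fall progressively in the controls, while the ablated mice stay near their own baseline or decline much less. The result should be a widening gap in nesting at similar tumour volumes.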